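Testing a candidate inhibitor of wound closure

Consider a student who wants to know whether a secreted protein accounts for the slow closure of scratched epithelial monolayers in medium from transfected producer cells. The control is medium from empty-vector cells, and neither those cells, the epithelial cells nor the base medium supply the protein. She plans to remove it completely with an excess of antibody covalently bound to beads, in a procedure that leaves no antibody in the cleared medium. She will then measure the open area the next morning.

Complete depletion is the right design for this question. Generous use of antibody becomes a concern when it can impair migration in its own right. In Swan-71 trophoblast scratch assays, for example, soluble antibodies to CXCL8 and CCL2 rescue closure at a low dose, whereas double the dose loses the rescue and slows the control. That may reflect the removal of chemokine the cells need, or possibly something harmful in the preparations.

Neither route is open here. The control cells migrate without the protein, so there is no baseline to lose, and no antibody reaches the monolayer. Nothing would be gained by searching for a partial dose.

The student should treat one portion of producer medium with the specific beads and another with isotype beads, and process the control medium in the same way. After removing the beads and confirming depletion by immunoassay, she should apply the media and photograph the wounds before the controls close. If specific depletion restores the control rate and isotype beads do not, she should conclude that the protein contributes to the delay.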